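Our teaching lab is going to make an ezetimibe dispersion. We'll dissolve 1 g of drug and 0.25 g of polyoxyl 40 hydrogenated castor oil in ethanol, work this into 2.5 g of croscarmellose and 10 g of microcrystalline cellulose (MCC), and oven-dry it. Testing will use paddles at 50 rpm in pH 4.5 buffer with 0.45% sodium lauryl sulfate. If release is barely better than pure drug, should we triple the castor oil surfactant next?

Look first at what goes into your oven. It includes a large amount of material whose only job is to make the finished powder flow. Wetting and drying can reorganise such a material, and if the resulting particles limit the speed of release, raising the amount that could eventually dissolve may do little.

In your recipe that material is MCC. Ezetimibe dried with it can release more slowly than a plain dry blend, even with much improved solubility and little crystalline drug. A cellulose matrix is a possible cause, though an unproven one. Tripling the surfactant can leave this slow release unchanged, and your students might then decide that the dispersion method is useless.

Change the order first. Knead the solution, made with minimal ethanol, into the 2.5 g of croscarmellose alone. Give it a day at 40 °C, sieve to about 0.3–0.85 mm, and blend in the 10 g of MCC dry, aiming for a Carr's index near 20% or below. This can about double the amount dissolved at ten minutes.

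Not every lab finds the same ranking, and drying with MCC speeds some formulations up. Have the class test the new preparation against both a dry blend and your original recipe, using the same granule sieve fraction, before anyone adjusts the surfactant.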